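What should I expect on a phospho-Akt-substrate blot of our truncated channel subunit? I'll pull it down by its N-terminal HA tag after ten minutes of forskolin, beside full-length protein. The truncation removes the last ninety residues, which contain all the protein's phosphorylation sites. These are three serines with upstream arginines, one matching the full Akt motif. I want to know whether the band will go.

One textbook match among several candidates often invites undercounting, because a strict definition leaves out real variants. Nucleosome maps lose fragile particles that way, since their fragments are shorter than the accepted size. Akt-substrate antibodies can likewise detect PKA-type serines that lack the −5 arginine, so mutating only the full match tends to leave a band.

To mislead you, however, an overlooked site must remain in the mutant. The antibody may well see all three of your serines, but the truncation removes them together. Whether it sees one or three, the prediction is identical.

Expect the band to go. Run the planned comparison, locate the shorter protein with anti-HA, and look for absent phospho-signal at that position.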